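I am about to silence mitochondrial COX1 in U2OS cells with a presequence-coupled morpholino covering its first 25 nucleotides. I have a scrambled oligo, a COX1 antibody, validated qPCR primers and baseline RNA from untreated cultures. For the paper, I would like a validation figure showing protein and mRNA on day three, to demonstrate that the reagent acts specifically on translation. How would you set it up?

The standard validation shows less protein with unchanged mRNA, but a working COX1 morpholino may fail that test. In human cell culture it can lower the transcript rapidly and strongly without cleaving it. Day three is also late for judging specificity, because other mitochondrial RNAs begin to dip. I would build the figure this way.

1. Optimize delivery in U2OS cells, beginning near 2 µM conjugate plus an endosomal delivery reagent.
2. Make metabolic labeling your evidence of silencing. Stop cytosolic ribosomes with emetine and label new mitochondrial proteins. Expect less COX1 synthesis within three hours, well before your antibody shows much change.
3. Harvest RNA at 3, 12, 24, 48 and 72 hours. Calculate 2^(−ΔΔCt) relative to control cells, using both a nuclear transcript and several untargeted mitochondrial ones. Measure mitochondrial DNA too. If COX1 falls against both within 48 hours while DNA is stable, report selective depletion.
4. Order a second morpholino that pairs about 200 nucleotides into COX1, and show that it permits translation. Expect it to preserve the mRNA. Unlike your scrambled oligo, it tests binding alone.
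5. Measure synthesis and mRNA after thiamphenicol, both by itself and with the blocker, where it may increase the loss. Depletion by the drug but not by the internal oligo points toward impaired translation as the cause.
6. Should you add a ribosome-association panel, use an early harvest and plot bound fold change divided by input fold change, so missing RNA is not counted as failed loading.

Treat these expectations as things to check. Labs get conflicting results with ribosome inhibitors, which can raise COX1 mRNA, lower it or do neither, and nobody knows why. A flat drug response alone would not invalidate your morpholino result. The depletion itself is documented in only one cell line, is absent in isolated mitochondria, and need not extend to other transcripts. Describe it as reduced abundance unless half-life measurements demonstrate faster decay.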